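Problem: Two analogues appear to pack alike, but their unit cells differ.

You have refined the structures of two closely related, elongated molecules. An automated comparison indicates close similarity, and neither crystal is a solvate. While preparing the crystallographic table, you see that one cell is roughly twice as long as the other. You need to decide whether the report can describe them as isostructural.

Possible cause: The comparison may cover only part of each crystal. Every second molecule can form a pattern that XPac accepts as a 3-D construct. Likewise, Mercury's standard 15 molecules can match within a double layer although successive double layers stack differently. A small dissimilarity index or RMSD is no protection, because both ignore unmatched molecules.

Remedy:

1. Put the cells in a common setting to see whether the doubling remains.
2. Run XPac on equivalent core atoms at default tolerances. Display the construct and look for molecules left out.
3. In Mercury's Crystal Packing Similarity, allow molecular differences and start at 20% and 20°. Raise the cluster size to at least 20, or 30 for very long molecules.
4. Rotate the overlay to verify that it goes beyond one double layer, adding molecules if needed. Examine near misses in case the tolerances are unsuitable.

Resolution: Accept isostructurality only with an all-inclusive construct and a complete overlay. Give the atoms, tolerances, dissimilarity index, number matched and RMSD. If either test fails, state which subset or layer is common and how the rest differs.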